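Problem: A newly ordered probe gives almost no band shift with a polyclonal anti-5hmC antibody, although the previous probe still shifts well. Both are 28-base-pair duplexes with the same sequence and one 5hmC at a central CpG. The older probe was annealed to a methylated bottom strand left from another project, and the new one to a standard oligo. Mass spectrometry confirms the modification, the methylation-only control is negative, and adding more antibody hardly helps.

Likely cause: The bottom strands differ. An antibody may bind hmC opposite mC or hmC while scarcely binding hmC opposite C, so equal hmC content does not guarantee equal shifts. A blank mC/mC lane is consistent with this, because mC can assist recognition without being a good target alone. Reordering the probe is unlikely to help.

Check: Anneal one batch of labelled hmC strand to excess unlabelled C, mC and hmC complements, so that no free labelled strand mimics duplex binding. Include mC/mC and C/C duplexes, plus single-stranded hmC as a positive control. Mix about 0.75 nM probe with antibody at 1:100 and 1:200 and a few micromolar nonspecific competitor duplex. Leave overnight at 4°C and resolve on a cold native gel. Then titrate, taking fraction bound as shifted/(shifted + free). Stronger binding to hmC/mC than hmC/C, with negligible mC/mC binding, confirms the diagnosis.

Remedy: Denature the DNA whenever you need to detect hmC regardless of pairing. This preference is documented for a single polyclonal, so measure it for your own lot and sequence.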